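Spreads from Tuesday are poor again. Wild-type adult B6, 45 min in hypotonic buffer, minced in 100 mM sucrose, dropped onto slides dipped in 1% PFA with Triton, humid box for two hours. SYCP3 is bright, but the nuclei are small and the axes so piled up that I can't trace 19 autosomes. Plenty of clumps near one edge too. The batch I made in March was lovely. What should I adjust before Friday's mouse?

My best bet is that the nuclei aren't swelling and opening enough before they fix, with an overly dense suspension adding the clumps. Bright SYCP3 says the staining is fine. Since March worked, start by remaking the solutions, especially if any date from then.

Make the hypotonic buffer on Friday with 30 mM Tris, 50 mM sucrose, 17 mM citrate, 5 mM EDTA, 0.5 mM DTT and PMSF, and check that it is pH 8.2. Make fresh 100 mM sucrose at pH 8.2, and fresh 1% PFA at pH 9.2 with borate and 0.15% Triton. The pH and detergent both matter for spreading, and it's worth checking that nobody's PFA stock was made in PBS, because salt keeps nuclei compact. Remove the tunica and tease the tubules apart so the buffer reaches them all. Your 45 minutes is normally enough.

Next, fix the suspension. Take just a few tubules into about 40 µl of sucrose, shred them finely, pipette until cloudy, and discard the remaining fragments. Under phase contrast you should see mostly single, swollen cells with space between them. If they're crowded, dilute two- or threefold.

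The clumps at one edge also suggest pooling or uneven wetting. Use clean slides, put about 20 µl of cells into the bead of fixative at one corner, and tilt slowly so it travels over the whole surface. Keep the box level and properly humid, leave it shut for two hours, then open it a crack so the slides dry slowly before a rinse in 0.4% Photo-Flo.

On Friday, take tubules out at 30, 45 and 60 minutes and spread each at two dilutions. Check one early slide with DAPI, keeping the second testis in cold PBS for another try. If swollen cells still give tight nuclei, suspect the fixative or slides and borrow both from someone whose spreads are working. If the cells never swell, give them another five to ten minutes in the sucrose.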